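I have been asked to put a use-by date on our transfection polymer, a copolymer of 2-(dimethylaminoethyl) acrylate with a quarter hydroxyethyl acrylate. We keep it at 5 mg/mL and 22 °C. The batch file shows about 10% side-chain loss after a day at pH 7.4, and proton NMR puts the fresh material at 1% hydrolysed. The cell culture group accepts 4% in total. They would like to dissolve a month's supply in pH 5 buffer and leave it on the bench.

Dividing the rate by ten per pH unit would promise them over two months, but this polymer doesn't follow bulk hydroxide. At pH 5, I should expect early hydrolysis to be only six or seven times slower, far short of 250. Neighbouring amines may be responsible, though that is unproven. The rate also falls after about a day, so a long-term average would flatter the stock.

My budget is B = −ln(0.96) + ln(0.99) = 0.031. With a starting estimate for the initial rate at pH 5, k1 = 0.016 per day, B/k1 gives just under two days. That goes on the provisional label.

To justify longer, I need NMR of the released fraction x in our actual buffer: immediately, several times on day one, then daily for at least a week. I'll check pH each time, since the polymer can overwhelm a weak buffer. From −ln(1 − x) against time, I'll fit slopes k1 and k2 and breakpoint t1, using upper confidence bounds on both rates. The limit is B/k1 if B ≤ k1·t1, and otherwise t1 + (B − k1·t1)/k2. A separate batch aged to expiry will confirm it.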